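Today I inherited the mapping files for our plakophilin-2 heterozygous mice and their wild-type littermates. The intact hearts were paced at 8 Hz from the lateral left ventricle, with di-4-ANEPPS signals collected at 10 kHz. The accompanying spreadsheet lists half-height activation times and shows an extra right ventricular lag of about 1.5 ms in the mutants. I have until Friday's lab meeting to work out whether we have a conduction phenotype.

I need to see the upstrokes before testing genotypes. If the right-sided traces jump and then climb slowly, I am probably seeing septum through the thin wall. That added height can shift half-height timing about 2 ms, and the shift needn't match between groups.

I'll map that shape in both genotypes, retime everything at the smoothed derivative peak within the first rise, and present both results. Retiming should remove around half the error, though that figure is poorly established. If the lag follows the two-phase traces, I'll request unipolar recordings before claiming a phenotype.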